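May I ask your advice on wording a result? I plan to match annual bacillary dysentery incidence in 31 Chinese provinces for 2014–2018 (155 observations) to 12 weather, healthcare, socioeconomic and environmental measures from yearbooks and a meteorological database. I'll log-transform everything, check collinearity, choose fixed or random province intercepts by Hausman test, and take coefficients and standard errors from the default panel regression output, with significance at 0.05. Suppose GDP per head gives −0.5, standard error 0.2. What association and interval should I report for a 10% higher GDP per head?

The conversion itself is simple. In a log-log model, 10% higher GDP per head multiplies incidence by 1.1 to the power −0.5, giving 4.7% lower incidence. The default standard error gives a 95% interval of about 1.0% to 8.2% lower.

If that claim proved wrong after the collinearity and Hausman checks looked fine, I would suspect the standard error, which neither check validates. The default treats residuals as independent once province intercepts are allowed for. Those intercepts absorb persistent differences in level, but provinces also follow their own multi-year trajectories in sanitation, reporting and transmission, and GDP moves smoothly too. Five successive years therefore supply less information than five independent observations. With 31 province clusters, the critical t value is about 2.04, so the standard error need only rise from 0.20 to 0.245 to remove significance. An increase of that size is quite plausible. As an illustration, 0.30 would give an interval from about 10% lower to 1% higher.

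I also see no year effects. Dysentery was generally declining in China while GDP rose, so much of the within-province association could reflect a shared time trend. This could substantially shrink the coefficient itself, and clustering would not repair it.

I would report 4.7% lower incidence as the estimate from this specification, but I would not present 1.0% to 8.2% as a dependable interval. I would refit with province-clustered standard errors and check the estimate with year effects included. The proper limits are 100 × (1.1 raised to the power (b ± 2.04 × clustered SE) − 1), and they cannot be recovered from the numbers given. They will probably be wider and may include zero. My wording would be: "A 10% higher GDP per head was associated with 4.7% lower incidence (province-clustered 95% CI, X to Y)," updating the estimate if year adjustment changes it.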